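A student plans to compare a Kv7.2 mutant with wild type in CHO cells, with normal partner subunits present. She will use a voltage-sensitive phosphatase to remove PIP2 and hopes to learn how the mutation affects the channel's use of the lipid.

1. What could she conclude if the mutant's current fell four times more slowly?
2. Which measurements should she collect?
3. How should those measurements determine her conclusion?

1. How much PIP2 a channel needs and how quickly it responds to losing PIP2 are separate properties. She could therefore conclude only that the response is slower. Channels containing Kv7.2 A337T or A337G decay about that slowly in CHO cells, yet require more PIP2 than wild type.

2. Above all, she needs unnormalized current density at +40 mV for both channels, with and without the PIP2-producing kinase PIP5K. A rise in wild-type current shows that the kinase works. She should also drive the phosphatase for 10 seconds at +100 mV, follow recovery for 30 seconds at −20 mV, and report each time course separately.

3. Slow decay is compatible with tighter binding if basal current is normal and PIP5K adds little. A small, poorly rescued current should send her to check trafficking and conduction. If a small current instead catches up with wild type, she should conclude that the mutant has a greater PIP2 requirement and a slowed response, and withhold any ordering of affinities.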